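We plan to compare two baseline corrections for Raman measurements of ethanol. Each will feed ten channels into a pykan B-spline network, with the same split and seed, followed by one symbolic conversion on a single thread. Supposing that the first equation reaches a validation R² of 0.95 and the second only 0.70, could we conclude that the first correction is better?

Your comparison passes through an automatic choice of functions, sampled once per treatment. Close choices can turn negligible numerical differences into large ones, which then look like treatment effects. In pykan, probably for this reason, a network whose score repeats to six decimals can give a good equation on one run and a useless one on the next. A single thread doesn't prevent it. Conversion alone could produce your gap, and you might discard the better correction.

Compare the networks' own scores first. Then run about ten seeds per correction, repeating at least three, including the worst and your favourite, about six times each. Save every equation and calculate its fidelity, the R² against its network's validation predictions. A good network with low fidelity points to conversion. Credit the correction only if its advantage stands out from both the within-seed and the between-seed spread.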